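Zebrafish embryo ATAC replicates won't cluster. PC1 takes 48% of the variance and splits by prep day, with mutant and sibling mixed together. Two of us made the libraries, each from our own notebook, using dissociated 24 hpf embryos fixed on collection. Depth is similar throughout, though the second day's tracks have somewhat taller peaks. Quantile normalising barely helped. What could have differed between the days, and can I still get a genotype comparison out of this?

Yes, you can probably get your comparison, provided both genotypes were prepared on each day, as the mixing suggests. Taller peaks at similar depth point to a difference in signal to background, which quantile normalisation handles poorly because it affects regions unequally.

Put the two notebooks side by side and check these, likeliest first:

1. Fixation may have differed in concentration, time, stock or quench. Heavier fixation tends to flatten peaks, so I'd suspect it on day one.

2. Tagmentation or lysis may have differed. Compare temperature (37 versus 55 °C), buffer, detergents and nuclei per unit of enzyme. Fragment sizes and mitochondrial fractions are useful clues. In fixed human cells, 55 °C can raise promoter peaks and mitochondrial reads with little change in FRiP. Zebrafish may differ, but if day two shows that pattern, check whether it ran hotter.

3. Dissociation may have been harsher on one day, adding background from damaged cells. Compare digestion time and deyolking.

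4. Staging may have drifted. This would shift developmental enhancers selectively, rather than peak height everywhere.

The quickest check is to plot PC1 against TSS enrichment and FRiP. A tight relationship with either supports a technical cause.

For the analysis, count fragments over one consensus peak set and give the raw counts to DESeq2 or edgeR with the design ~ day + genotype. Look at MA plots between days, and use loess offsets from csaw if they curve, or cqn if there's a GC trend. Use limma's removeBatchEffect only for plotting. Then estimate the genotype effect within each day and check that the stronger hits agree in direction. A subtle mutant may still not cluster, yet give real differential peaks. Treat hits near the mutation cautiously, because linked variants can affect accessibility and mapping.

If a day contains only one genotype, it adds little to the comparison, so rely on the mixed day. If you need more replicates, agree on one written protocol with one tagmentation temperature, preferably unfixed or with 0.1% formaldehyde for 5 minutes, and process mutants and siblings from each clutch together, aiming for at least three clutches.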